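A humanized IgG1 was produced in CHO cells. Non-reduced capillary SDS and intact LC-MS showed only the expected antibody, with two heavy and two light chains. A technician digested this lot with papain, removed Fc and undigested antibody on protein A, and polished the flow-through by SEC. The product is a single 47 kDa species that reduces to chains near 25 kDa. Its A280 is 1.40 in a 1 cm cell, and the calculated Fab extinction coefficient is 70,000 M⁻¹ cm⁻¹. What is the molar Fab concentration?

Size and absorbance do not reveal which chains are paired. That matters when separately expressed chains assemble in cells, because some Fd (VH-CH1) chains are secreted as Fab-sized homodimers. In general, therefore, A = l × (ε_Fab × c_Fab + ε_dimer × c_dimer).

Here, however, the fragment was cut from IgG already verified as pure and correctly assembled. Papain leaves each arm's pairing intact, so c_dimer is zero and no further pairing test is needed. The ordinary Beer–Lambert relation remains:

c_Fab = A/(ε_Fab × l) = 1.40/(70,000 × 1) M = 20 µM.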